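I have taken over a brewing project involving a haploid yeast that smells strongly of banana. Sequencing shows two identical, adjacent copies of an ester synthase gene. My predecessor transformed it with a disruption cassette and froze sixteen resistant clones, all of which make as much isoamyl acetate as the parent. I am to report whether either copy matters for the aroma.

I could have one mutant sixteen times over. Identical copies can yield knockouts at very different rates, and the copy responsible for the aroma may be untouched in every tube. I will locate each cassette by PCR, pairing a primer past the insertion site with one upstream of the duplication for copy one, or spanning the junction for copy two. I must also confirm that both copies remain. If one was never hit, I will compare their upstream regions using reporters. That could implicate it, but only disrupting it can prove it necessary.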